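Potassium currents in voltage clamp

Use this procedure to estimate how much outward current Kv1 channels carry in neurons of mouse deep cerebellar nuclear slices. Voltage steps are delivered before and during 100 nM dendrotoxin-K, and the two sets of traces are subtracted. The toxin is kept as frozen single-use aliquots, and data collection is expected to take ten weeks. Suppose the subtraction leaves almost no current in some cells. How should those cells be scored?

Check the stock's history before scoring them. Subtraction shows only the current that the toxin actually removed. In mouse cerebellar slices, frozen dendrotoxin appears to become less effective over weeks despite recommended preparation. Any Kv1 current it spares is counted as insensitive, and averaging more cells preserves that error.

1. Write the day of dissolution on the tubes and enter the stock's age in every cell's record, so that small currents can be traced to their solution.

2. Divide the ten weeks into runs of about four weeks or less, each with newly dissolved toxin. This is a convenient limit, and older material is not necessarily inactive.

3. Leave near-zero currents from older or undated stock unscored for now. They cannot distinguish few channels from poor block.

4. Set up a known response in current clamp, using solutions that allow normal spiking. Dendrotoxin lowers threshold by an average of about 4 mV in putative principal neurons and about 1.5 mV in putative GABAergic neurons, so choose the former.

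5. Measure closely enough to see a partial response. Silence fast synaptic transmission, allow about ten minutes in toxin, and compare averages of 50 or more spikes from the same cell. Adjust steady current to keep the voltage between spikes unchanged, since that voltage affects the waveform.

6. Alternate slices between the stored aliquots and fresh toxin, preferably of one lot, until you have several cells for each. Keep concentration, exposure time and perfusion system constant so that delivery does not confuse the comparison. Reliably smaller shifts with the stored material point to lost potency.

7. Where the stored material falls short, or none is left, start by repeating the essential subtractions with fresh toxin and see whether a larger current emerges.

8. Once the toxin gives the full known response and the subtraction is precise enough to rule out a meaningful current, score the cell as having no appreciable toxin-sensitive component.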